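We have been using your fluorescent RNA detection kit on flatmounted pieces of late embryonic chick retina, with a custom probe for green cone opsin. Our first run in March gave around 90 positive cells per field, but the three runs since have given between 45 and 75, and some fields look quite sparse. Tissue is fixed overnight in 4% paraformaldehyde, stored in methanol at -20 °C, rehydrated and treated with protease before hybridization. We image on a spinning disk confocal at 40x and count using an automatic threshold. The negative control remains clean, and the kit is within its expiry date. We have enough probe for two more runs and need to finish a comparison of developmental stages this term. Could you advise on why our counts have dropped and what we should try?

The likeliest cause is weaker signal, with dim cells falling below your automatic threshold. Before using more probe, count a few March and recent fields by eye and compare raw intensities. If the cells are present but dim, check laser power, exposure and threshold settings. Also confirm that your stacks span the whole photoreceptor layer.

If cells really are missing, check stage and retinal position, because green opsin expression spreads outward from central retina and younger or peripheral pieces can be sparse. In matched pieces, patchy labelling suggests poor permeabilization, especially after longer fixation, whereas damaged photoreceptors suggest excess protease. A decline with storage time would implicate the tissue or repeatedly thawed reagents.

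Use your first run as a small test on central pieces at the March stage. Compare stored and freshly fixed tissue at half, normal and 1.5 times your protease time, using fresh protease and paraformaldehyde and a fixed overnight duration. Include a housekeeping positive control in a second channel. If that is strong but opsin stays weak throughout, contact us about the probe, with lot numbers and images.

For the final run, process all stages together under the best condition, with matched regions and at least three embryos per stage. Freeze the other retina from each embryo so that qPCR remains a fallback.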